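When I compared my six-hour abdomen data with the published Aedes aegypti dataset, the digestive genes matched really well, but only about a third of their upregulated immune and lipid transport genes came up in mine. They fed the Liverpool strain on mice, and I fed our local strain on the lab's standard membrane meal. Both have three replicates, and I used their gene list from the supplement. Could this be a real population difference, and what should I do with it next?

It could be, but the meal is my first suspect, and this comparison can't separate it from strain. Digestive genes respond to almost any protein meal, whereas immune and lipid transport genes may be more sensitive to what else is in it. A live mouse supplies active complement, leukocytes, platelets and its own lipoproteins. Membrane meals often use another species' stored blood, or washed cells with heat-inactivated serum, so find out exactly what yours contains and whether the supplier or your lab heated it. Heating disables components that otherwise stay active in the midgut for hours, and can blunt early immune and lipid gene responses in Aedes albopictus. Whether it does so in aegypti needs checking.

Analysis is the other likely contributor. With three replicates each, significant gene lists can overlap poorly even when the biology agrees. Rearing and gut microbiota could also shift immune expression.

I'd take it in this order:

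- Run their raw reads through your pipeline with the same annotation and thresholds, checking that tissue and unfed controls are comparable. If reads aren't available, at least reconcile the gene IDs.
- Plot their log fold changes against yours for the missing genes. Similar changes that miss your cutoff suggest limited power, while well-expressed genes that stay flat suggest a biological difference. Check unfed levels too, since a high baseline can hide induction.
- If the gap remains, feed sibling females of your strain on a mouse and on the standard meal on the same day. Fresh mouse blood in the feeder is a reasonable substitute if you lack approval for live feeds. If your usual serum is heated, add two groups: split fresh serum, heat half at 56 °C for 30 minutes, and mix each half 1:1 with the same washed cells. Collect fully engorged females at six hours, with matched unfed controls and about four replicate pools of five to ten abdomens.
- Use qPCR on six to eight missing genes, two digestive controls and two stable reference genes before paying for more sequencing.

If mouse feeding restores the response, the meal explains it, and a stronger response to unheated than heated serum implicates heating. If the genes stay flat on every meal, rear Liverpool alongside your strain, give both the same unheated meal, and test the strain by feeding interaction. Adding 3, 12 and 24 hour samples will show whether your strain simply responds on a different schedule. That side-by-side result is what would support a population difference.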